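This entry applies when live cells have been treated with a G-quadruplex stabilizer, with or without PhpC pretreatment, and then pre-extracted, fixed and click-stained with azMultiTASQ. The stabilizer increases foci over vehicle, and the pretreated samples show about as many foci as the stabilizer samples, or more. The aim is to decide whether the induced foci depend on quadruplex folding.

Most people first add more PhpC or conclude that it has failed. Neither follows from these counts, because PhpC alone can increase foci under this protocol. Allow for a modest nuclear rise and a cytoplasmic rise of roughly four- to fivefold, enough to mask suppression. Support for this comes from one laboratory, and other probes can show a fall, so establish the baseline yourself.

Repeat with vehicle (V), stabilizer (L), PhpC only (P) and PhpC then stabilizer (PL). Apply 20 µM PhpC one hour before a four-hour treatment with the lowest subtoxic stabilizer dose that reliably works. Obtain nuclear and cytoplasmic means separately.

Judge each stabilizer sample against its own background. Confirm that L/V is well above one, calculate R = (PL/P)/(L/V) per independent experiment, and test log R against zero. An R below one supports suppression, provided that PL − P is also less than L − V and crowding has not capped the count. State P/V separately. Merely finding no significant difference between PL and P is insufficient.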